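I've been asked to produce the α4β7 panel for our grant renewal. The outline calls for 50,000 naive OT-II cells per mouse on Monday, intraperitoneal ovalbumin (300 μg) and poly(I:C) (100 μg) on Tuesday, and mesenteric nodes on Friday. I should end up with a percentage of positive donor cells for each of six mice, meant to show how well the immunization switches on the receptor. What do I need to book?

I need more mice. Friday is day 3, when even 50,000 cells give a higher α4β7+ fraction in these nodes than 5,000 do. With only one group, I'd be attributing part of my cell dose's effect to the immunization. Checking on Sunday wouldn't help, because the gap closes by day 5.

I'll book six extra recipients for 5,000 cells each, immunize them identically, and take their nodes on Friday too. The panel will show both transfer sizes and the high-dose percentage minus the low-dose percentage, with its confidence interval.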